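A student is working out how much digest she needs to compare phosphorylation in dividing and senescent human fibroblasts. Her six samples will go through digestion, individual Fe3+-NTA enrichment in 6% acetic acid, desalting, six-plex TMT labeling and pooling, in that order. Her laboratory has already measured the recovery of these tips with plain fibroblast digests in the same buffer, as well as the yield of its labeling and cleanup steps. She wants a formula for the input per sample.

The usual approach is to budget from the recovery of unlabeled peptides, and its flaw is that this figure can be too high when peptides enter the tip carrying TMT. Following a peptide through the workflow shows whether that matters here.

1. Let a sample contain a mass M of digest, with an amount q of a given phosphopeptide per unit mass. The tip receives M × q.
2. Enrichment returns a fraction R, leaving M × q × R. The value of R depends on the resin, the buffer and the state of the peptide during binding.
3. Write U for the recovery of the unlabeled form and L for that of the labeled form. In 6% acetic acid, L tends to be below U because more tagged material flows through. A workflow that labels first should therefore load in 0.5% acetic acid near pH 3, measure L, and scale its input by U/L.
4. This student enriches before she labels. Her peptides bind in the same form and buffer used for the laboratory's measurement, so R equals U. The scaling factor is U/U, which is one.
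5. Subsequent desalting, labeling and cleanup retain a fraction Y. The sample thus contributes A = M × q × U × Y to the pool.
6. Solving for the input gives M = A/(q × U × Y), where A is now the amount she wants in each channel.

She need not know q if a familiar input, M0, already gives the desired amount in a tip eluate. In that case A = M0 × q × U, and the formula reduces to M = M0/Y.

L appears nowhere in the result. She should keep the 6% acetic acid, use the established recovery, allow for ordinary handling losses, and enrich equal amounts of all six samples.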